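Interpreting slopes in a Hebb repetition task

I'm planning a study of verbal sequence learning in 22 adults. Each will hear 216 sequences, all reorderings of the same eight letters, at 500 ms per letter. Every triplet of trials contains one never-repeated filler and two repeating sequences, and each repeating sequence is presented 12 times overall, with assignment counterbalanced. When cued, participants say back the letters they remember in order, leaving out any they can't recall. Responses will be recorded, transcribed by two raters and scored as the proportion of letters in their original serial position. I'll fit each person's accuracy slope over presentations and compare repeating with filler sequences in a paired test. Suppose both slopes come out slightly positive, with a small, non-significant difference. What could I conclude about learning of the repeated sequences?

Consider a participant who hears eight letters in four seconds, exceeding typical span, then speaks while the memory fades. If the third letter is lost, the instruction is to leave it out, so every later letter moves forward one position. Seven letters recalled in correct order then score only two out of eight.

As repetition strengthens later chunks, that participant can recall more without gaining any credit until the earlier gap is filled. A newly remembered letter can even displace others that previously scored. Omissions should be common at this length, so positional scoring could flatten the learning slope and add enough noise to obscure a modest effect.

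The participant also hears the same letters on every trial, with two repeating orders interleaved. This interference could slow real learning, although twelve presentations would ordinarily allow some. General practice could explain why both slopes rise.

The result would therefore not show that learning was absent, and learning masked by scoring is a likely explanation. The transcripts should be rescored using edit distance or correctly ordered adjacent pairs, and the slope difference reported with its confidence interval. Since testing has not begun, that measure can be specified in advance, or participants can say "blank" to preserve positions.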